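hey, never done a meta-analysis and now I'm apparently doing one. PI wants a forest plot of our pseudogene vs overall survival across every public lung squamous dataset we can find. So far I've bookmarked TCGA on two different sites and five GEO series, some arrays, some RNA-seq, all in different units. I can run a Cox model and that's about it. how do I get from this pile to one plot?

Run the same Cox model separately in each dataset, then pool the hazard ratios. You never need to merge the expression data.

First, prune the pile. Use TCGA-LUSC once in the plot, since both sites hold the same patients, and pick your version before looking at survival. Check the GEO series for shared patients too. Keep primary squamous tumors with survival time and status, one sample per patient. Confirm that each platform really measures your pseudogene, because probes are often missing or also bind the parent gene. BLAT the probe sequences and drop ambiguous ones.

Within each dataset, take log2 of normalized expression unless it's already logged, using log2(TPM + 1) for RNA-seq, then z-score it. Every hazard ratio is now per standard deviation, which solves your units problem. In R, fit coxph(Surv(time, status) ~ z) and save the coefficient and standard error in a table, one row per cohort.

With the metafor package, run fit <- rma(yi = beta, sei = se, data = results, slab = cohort, test = "knha"), then forest(fit, atransf = exp). That gives your random-effects forest plot. Report the pooled hazard ratio, confidence interval and I², a rough measure of disagreement between cohorts, then repeat with adjustment for age and stage where available.

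If your pseudogene is around 1 TPM or less, processing pipelines can rank patients differently. Get two separately processed TCGA versions, such as GDC STAR and Toil RSEM on UCSC Xena, check their correlation, and fit your model to the same patients in each. Report both, and whether swapping them changes the pooled result.

Get TCGA working first as your template. GEOquery will fetch the rest, but check how each series codes death.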